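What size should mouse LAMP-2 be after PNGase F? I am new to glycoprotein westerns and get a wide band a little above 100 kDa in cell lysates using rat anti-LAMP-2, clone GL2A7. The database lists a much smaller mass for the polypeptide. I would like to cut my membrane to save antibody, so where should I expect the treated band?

The usual calculation is mature residue count × 0.11 kDa, plus a little for O-glycans, but it assumes that your antibody still recognizes the product. The protein should move to about 40-50 kDa. With GL2A7, however, expect a blank lane.

The reason is unsettled. Its epitope might involve a glycan, or binding might be spoiled when PNGase F converts glycosylated asparagine to aspartate. To see the shift, use an antibody validated on deglycosylated mouse LAMP-2. Try one directed at the cytoplasmic tail of the appropriate isoform.

Reports on this clone do not all agree, so keep the membrane whole and test it yourself. Run your digest next to an identically handled sample without enzyme, and also probe both for a control such as LIMP-2 with E2Z5F. If GL2A7 detects only the mock while LIMP-2 shifts and stays strong, suspect lost binding and confirm it with the second LAMP-2 antibody. If the mock is blank as well, look at sample handling or proteases.

You can keep using GL2A7 for undigested lysates.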